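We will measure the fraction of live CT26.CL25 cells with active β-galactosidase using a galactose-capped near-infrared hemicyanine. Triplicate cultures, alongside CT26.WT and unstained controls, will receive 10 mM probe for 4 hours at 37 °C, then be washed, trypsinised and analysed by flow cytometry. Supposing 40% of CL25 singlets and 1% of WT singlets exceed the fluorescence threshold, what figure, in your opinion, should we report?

The concentration is what concerns me. Probes of this kind are normally used at roughly 5 to 20 µM, so 10 mM is about a thousand times the usual dose. Hemicyanines are generally lipophilic cations that accumulate in mitochondria and membranes, and the galactose cap is unlikely to make that harmless. Four hours at 10 mM would probably depolarise mitochondria and damage or kill many cells. The probe may also precipitate, and even a 100 mM DMSO stock would put 10% solvent in the culture.

That damage would bear directly on your fraction. Dead cells detach and disappear in the washes, leaky cells lose enzyme and dye, and a singlet gate does not establish viability. The 1% in WT shows that the signal depends on lacZ, but poisoned WT cells could be just as dark as healthy ones. CL25 cells might also suffer more because they release the dye internally, selectively removing the cells you want to count. The resulting error could easily be tens of percentage points, far larger than the one-point background correction. Since CL25 is a stably lacZ-expressing clone, 40% may well be an underestimate, although loss of expression in culture is possible.

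I would not report either 40% or a corrected 39% as the fraction of live cells with active enzyme. As written, the experiment shows only that 40% of recovered singlets exceeded the threshold after a probably toxic exposure. First check whether 10 mM is a typo for 10 µM or refers to the stock. Then titrate over roughly 1 to 20 µM with shorter incubations, matched vehicle controls and a spectrally separate viability dye, collecting floating cells and checking recovery. Report the positive percentage among viable singlets, with WT alongside, under conditions where that percentage plateaus and viability matches the vehicle control.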